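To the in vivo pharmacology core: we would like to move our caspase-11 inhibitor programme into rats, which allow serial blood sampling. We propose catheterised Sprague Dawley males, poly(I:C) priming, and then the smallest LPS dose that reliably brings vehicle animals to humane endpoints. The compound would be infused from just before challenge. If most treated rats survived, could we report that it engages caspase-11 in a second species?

Thank you for the outline. We paused over the use of a barely sufficient stimulus to test one particular pathway. Near its threshold, a response may need every contributing pathway, so interrupting any of them can abolish it.

LPS acts through TLR4 as well as caspase-11. If your rats need both to become moribund, an unintended effect on TLR4 would save them, and your report would credit the wrong protein.

In mice, this ambiguity is real. Poly(I:C) priming can leave death dependent on TLR4 until the challenge reaches roughly 25 mg/kg in PBS, on limited evidence, and at that level only about 20–30% of caspase-11 knockouts survive. For rats it is a suspicion, and neither number can be assumed to transfer.

Settling it would take a dose pilot in primed wild-type, TLR4-deficient and caspase-11-deficient rats. You would need a challenge that overcomes the TLR4-deficient animals while leaving those without caspase-11 some advantage. If you can't obtain those lines, report the rat result as protection only, and let us test the mechanism in mice. We would titrate around 25 mg/kg, monitor for more than 48 hours, take the lowest dose at which primed *Tlr4*−/− mice reliably succumb, and ask whether your compound still outperforms vehicle in them.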